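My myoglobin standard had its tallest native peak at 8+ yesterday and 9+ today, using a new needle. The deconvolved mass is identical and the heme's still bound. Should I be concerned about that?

No, that is normal variation. Native holomyoglobin sprayed from ammonium acetate usually has 8+ or 9+ as its tallest peak, and the unchanged mass and retained heme are just what you want to see.

A new needle has a slightly different opening and position, which alters the flow rate, local field and droplet size enough to shift the charge distribution a little. If the two peaks were already similar in height, a very small change in average charge will swap their order. Unfolding looks quite different, with a broad or second envelope extending to much higher charges, usually accompanied by apomyoglobin near 16,951 Da and free heme at m/z 616.

You can go ahead with your samples. If you are comparing charge distributions or doing ion mobility or collision-induced unfolding, keep the tip size, position and buffer consistent, use the lowest voltage that gives a stable spray, and compare the same charge state between runs.

For your instrument log, the intensity-weighted average charge and the percentage of apo protein are more useful than the tallest peak. A few days of those values will show your normal range and make any real drift easy to recognize.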